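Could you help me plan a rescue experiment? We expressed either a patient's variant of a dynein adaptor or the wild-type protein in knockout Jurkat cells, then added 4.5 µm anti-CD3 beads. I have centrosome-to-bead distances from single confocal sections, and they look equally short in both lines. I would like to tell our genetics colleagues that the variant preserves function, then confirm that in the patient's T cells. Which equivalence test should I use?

Hold off on calling the variant functional. Jurkat cells can efficiently swallow these beads, so even a defective line could give short distances. Compare knockout, wild-type and variant cells on flat glass instead: prebind mouse anti-CD3, plate on anti-mouse IgG for 15 minutes at 37°C, fix, and count centrosomes centered at the glass in both orthogonal views. Test equivalence on those fractions.

The patient's cells can engulf beads too, though how often is uncertain. Check with membrane-stained z-stacks, accept only external beads, and use glass if uptake proves common.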